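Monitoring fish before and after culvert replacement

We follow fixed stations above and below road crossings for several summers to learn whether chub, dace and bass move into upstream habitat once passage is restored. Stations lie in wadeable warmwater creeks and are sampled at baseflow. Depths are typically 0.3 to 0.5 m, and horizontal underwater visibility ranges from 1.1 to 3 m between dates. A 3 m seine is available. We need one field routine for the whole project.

1. **Adopt snorkeling from the first baseline summer.** It often detects these fishes two or three times as frequently as a small seine, and populations missed beforehand will later look like colonists.
2. **Measure visibility, and keep snorkeling on hazy days above 1 m.** Netting also suffers as clarity declines, and only snorkeling benefits from depth, up to about 0.4 m.
3. **Ascend each 100 to 200 m station at about 2 m per minute in good light.** Search all wadeable habitat to keep effort comparable.
4. **Survey at least twice each summer, recording clarity, depth, velocity and temperature.** An occupancy model can then separate changing detection from changing occupancy.
5. **Compute the miss probability, (1 − p)^k, for k independent visits with detection p.** Add visits if it is high or very uncertain.
6. **Follow some snorkel passes with seining.** The advantage is established for few species and may not extend to hidden or bottom-dwelling fish.
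7. **Use capture below 1 m visibility, in very shallow water, or when identification requires specimens.** Sightings are unreliable there.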